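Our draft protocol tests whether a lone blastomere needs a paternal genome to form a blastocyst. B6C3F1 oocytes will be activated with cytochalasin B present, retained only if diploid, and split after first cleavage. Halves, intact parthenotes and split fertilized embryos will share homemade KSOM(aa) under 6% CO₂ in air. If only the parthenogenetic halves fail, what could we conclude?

Comments. Haploidy is the obvious concern, but retaining only diploids removes it.

More troubling is that a doubly treated group is judged in one environment, vouched for by singly treated groups. When failure appears only in the combination, the environment may be a third necessary ingredient, and a design that never varies it cannot tell.

You could conclude only that parthenogenesis and splitting together are poorly tolerated in this medium. Claiming a paternal requirement would be wrong, since such halves can form blastocysts in other media. They can largely fail in KSOM(aa) even while both controls develop, although this rests on one laboratory's experience and has no known cause. Revise as follows:

1. Make a commercial single-step human IVF medium, such as SAGE 1-Step, your starting condition.
2. Pilot it against KSOM(aa), with about 25 split parthenotes per medium from shared activations, keeping both controls.
3. Report pairs giving two, one or no blastocysts in each medium.
4. Fix the sample size from the split parthenotes' own yield.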